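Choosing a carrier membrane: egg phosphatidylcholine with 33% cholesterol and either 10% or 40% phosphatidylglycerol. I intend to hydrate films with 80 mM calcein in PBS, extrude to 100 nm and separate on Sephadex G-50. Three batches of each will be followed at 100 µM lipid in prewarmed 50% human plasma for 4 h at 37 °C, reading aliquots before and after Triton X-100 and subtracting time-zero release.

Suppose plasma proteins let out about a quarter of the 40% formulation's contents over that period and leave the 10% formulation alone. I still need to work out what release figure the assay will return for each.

The first thing to consider is whether dilution and four hours at 37 °C could release dye without any help from plasma. At 100 µM you are far above the concentration at which these lipids dissolve, and highly charged calcein crosses cholesterol-rich bilayers very slowly. I would roughly expect a few percent at most from either formulation, far short of a 25-point difference. Calcein made up in PBS is hypertonic, by roughly 300 mOsm, but 100 nm cholesterol-rich vesicles generally tolerate that, and dye lost on the column is removed. The tension could contribute to their plasma sensitivity, but the assay would still report the release that occurred.

The other question is optical. Trapping roughly 2 to 3 µL per µmol of lipid gives about 20 µM total calcein, so both dye and plasma absorb appreciably. However, both are present before and after Triton, so the attenuation largely cancels, and diluting aliquots in buffer before reading makes the remainder small.

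Expect about 25% release for the 40% phosphatidylglycerol formulation and about zero, perhaps a few percent, for the 10%. Calculate it as 100 × (Ft − F0)/(FTriton − F0), correcting for the detergent volume and taking F0 immediately on mixing.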